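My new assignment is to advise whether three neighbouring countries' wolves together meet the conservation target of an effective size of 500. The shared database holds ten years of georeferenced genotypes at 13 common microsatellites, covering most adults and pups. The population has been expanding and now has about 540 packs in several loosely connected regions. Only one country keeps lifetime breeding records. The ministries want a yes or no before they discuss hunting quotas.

Pack number is a rough guide to Ne in European wolves, so I expect to land near the target. That means the distance over which I remove close kin could decide the verdict. A broad 25 km sweep is tempting, and in theory fewer siblings should only push a sibship estimate upward. With coverage this dense, it could instead take off around two-fifths, turning a borderline population into an apparent clear failure. That warning rests on little evidence and has no tested explanation, so I will run my own checks.

First I'll make two five-year blocks. Simulating known kin from our allele frequencies will give me a first-degree cutoff, perhaps 0.45. I'll discard one animal per flagged pair only when they lie within about a home range, starting at 10-15 km and checking our territory maps. Each block then goes through full-likelihood COLONY with a suitable mating system and several hundred animals retained, so that the sample is of the same order as Ne.

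I'll also run 5, 20 and 25 km, listing all estimates and sample sizes. Size-matched random draws will help reveal any effect of sample size alone. A shift between distances says nothing about change over time.

Where breeding records exist, I'll calculate Ne = (kN − 1)/(k − 1 + V/k), with N territorial adults, and k and V the mean and variance of offspring that founded or took over territories, per completed life. I'll prefer the distance whose estimates for that country track this value in both blocks, using their closing years because numbers are rising. Elsewhere, pack counts must serve.

Pooled linkage disequilibrium estimates could be several times too low. I'll calculate them within local genetic groups, limited to a radius of twice local mean dispersal, and add them if FST is below about 0.2. The total should roughly match COLONY.

Only then will I compare with 500. If the interval straddles it, I'll tell the ministries that the data cannot yet settle the question.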